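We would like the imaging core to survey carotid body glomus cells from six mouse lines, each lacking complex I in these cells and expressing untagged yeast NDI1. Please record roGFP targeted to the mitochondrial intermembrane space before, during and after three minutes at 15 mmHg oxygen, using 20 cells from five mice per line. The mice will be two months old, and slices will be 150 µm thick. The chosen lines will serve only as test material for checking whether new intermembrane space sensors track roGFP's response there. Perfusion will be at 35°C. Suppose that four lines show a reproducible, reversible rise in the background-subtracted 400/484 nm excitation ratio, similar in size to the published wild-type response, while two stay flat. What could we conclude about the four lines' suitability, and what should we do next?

What we need from these lines is a dependable roGFP response against which to compare new sensors, so we should judge each doubt by that purpose.

Because NDI1 is untagged, we haven't seen how much is made or where it sits, and a normal-sized response wouldn't prove that it restores normal oxygen sensing. That would matter for a claim about mechanism, but we aren't making one. Likewise, matching a published amplitude is weaker than matching our own wild-type controls, but our reference will be roGFP in the same lines. Oxygen inside a 150 µm slice may be below the bath value, yet both sensors will face the same conditions.

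Could the rise be an artifact? Bleaching or deterioration wouldn't reverse reproducibly on reoxygenation, and the roGFP ratio is fairly insensitive to physiological pH changes and expression level. Autofluorescence is harder to dismiss. Hypoxia reduces flavins and dims their fluorescence under 484 nm excitation, which could raise the ratio reversibly, and subtracting a cell-free background wouldn't remove that. It should matter only if roGFP is dim, but we haven't been given its brightness, and we could end up rejecting a good sensor for failing to follow a false signal.

The two flat lines might differ in NDI1 expression or have an already oxidized probe. Explaining them wouldn't change our choice, so we can set them aside.

We can reasonably call the four responders suitable test material and move on to comparing the new sensors with roGFP under the same protocol. In the first session, we should record glomus cells without a sensor at identical settings to confirm that their signal changes are negligible beside roGFP's. We can be fairly confident that they will be, and that all four lines will serve without further characterization of NDI1.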